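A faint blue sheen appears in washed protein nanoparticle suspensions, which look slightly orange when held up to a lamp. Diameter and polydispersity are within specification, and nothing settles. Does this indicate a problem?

No, this is the normal appearance of a well-dispersed nanoparticle suspension. Small particles scatter blue light more strongly than red, so the sample looks bluish from the side, while light passing through it loses some blue and looks orange. This is the Tyndall effect.

With size and polydispersity in specification and nothing settling, you can use the batch as planned. The sheen also makes a handy quick check between batches at the same concentration. Remeasure the size if a stored sample turns noticeably milkier, develops flecks or sediment, or loses its sheen.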